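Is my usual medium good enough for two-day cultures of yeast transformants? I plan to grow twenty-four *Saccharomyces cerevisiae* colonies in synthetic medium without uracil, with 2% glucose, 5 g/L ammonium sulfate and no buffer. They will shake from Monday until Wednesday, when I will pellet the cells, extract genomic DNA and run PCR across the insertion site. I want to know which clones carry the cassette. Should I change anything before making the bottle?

A genotyping band arises when primers amplify a stretch of DNA from the extracted genome, so its presence and size reflect what each clone carries. The culture only has to supply enough cells.

Your medium will acidify, probably reaching about pH 3.5 by Wednesday. That matters when you are comparing growth at stated pH values, or measuring something in the broth that responds to acid. For that work, the default is 2.5 g/L each of ammonium sulfate and urea with one-tenth-strength citrate-phosphate. It preserves normal growth and limits the two-day fall to about half a unit or less. Simply adding plenty of buffer at pH 7 brings a long lag.

You, however, are collecting only DNA. Yeast grows well in your ordinary medium, the spent liquid is discarded, and its acidity does not change whether the cassette is at the locus. A different recipe would give you the same genotypes.

Make the unbuffered ammonium medium as usual, harvest on Wednesday, and run the PCR with the parent strain and a no-template control.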